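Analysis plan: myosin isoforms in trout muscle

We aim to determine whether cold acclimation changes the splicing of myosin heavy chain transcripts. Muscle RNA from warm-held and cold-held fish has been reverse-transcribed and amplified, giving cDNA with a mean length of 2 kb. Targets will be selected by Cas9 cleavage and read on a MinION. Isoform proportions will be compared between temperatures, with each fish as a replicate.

Phosphatase alone spares cDNA's plentiful 3′ hydroxyls, which apparently capture adapters that then tie up most pores. We will therefore cap them first, treating 2 µg with 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ (50 µL transferase buffer, 37 °C, two hours). Heat inactivation and bead purification will precede dephosphorylation and cleavage. Before tailing, Cas9 will be digested and the protease inactivated, which should roughly quadruple yield. Because supporting evidence is narrow, we will inspect early pore states, treating persistent adapter as probable incomplete capping.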